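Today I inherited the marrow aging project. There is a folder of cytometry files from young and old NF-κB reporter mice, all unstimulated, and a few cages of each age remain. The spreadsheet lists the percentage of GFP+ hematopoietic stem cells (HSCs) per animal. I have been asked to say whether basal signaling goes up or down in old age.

A positive percentage counts only cells that are both bright enough to see and still HSCs at harvest. If old cells mostly signal weakly, and the strongly activated ones differentiate, my spreadsheet could show a fall during a real rise.

So my verdict has to come from the pathway itself. I'll use the remaining mice first for phospho-p65 (Ser536), pooling fresh lineage-negative Sca-1+ c-Kit+ cells, and for HSC Il6 message and surface IL-6R and TLR4. I won't write "down" unless those go down.

Meanwhile, I can regate the files to see whether HSCs lag behind multipotent progenitors only in old animals.

Could the old reporter simply be silenced? Eight hours in 200 ng/ml LPS with 1 µg/ml Pam3CSK4, beside untreated aliquots, will test that.

I also need the positive cells' fate. I'll plate 500 GFP+ and 500 GFP− HSCs separately in methylcellulose, replate 5,000 cells twelve days later, and subtract the positive-to-negative secondary colony ratio from one. A bigger value in old mice would fit exit. The evidence for that mechanism is indirect, so I'd need fate tracing to assert it.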